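# Lowering LDL may not deplete oxidized LDL

## Less LDL, more oxidation in what remains

Shrinking a pool of molecules does not necessarily deplete its modified form. In wild-type C57BL/6 mice, inhibiting hepatic lipoprotein secretion with 4-aminopyrazolopyrimidine (4APP; 0.5 mg per mouse intraperitoneally, daily for two days) halves serum cholesterol in low- and very-low-density lipoproteins (LDL/VLDL). However, LDL isolated from these mice carries nearly twice the lipid oxidation per unit of protein. Serum inhibition of *Staphylococcus aureus* agr type III quorum sensing, an imperfect readout of oxidized LDL (oxLDL), stays intact.

Total oxLDL is LDL concentration multiplied by oxidation per unit of LDL, so by inference it appears to stay roughly unchanged. Falling cholesterol therefore shows that the drug acted without showing that oxLDL fell. If you accept it as proof of depletion, an unchanged phenotype could lead you to dismiss oxLDL wrongly.

One possible reason for the offset is that the animal keeps oxidizing a smaller LDL pool. Alternatively, dilute LDL may oxidize more during isolation, hiding a real fall that still leaves enough oxLDL for full activity.

## Judge oxLDL per volume of plasma

Compare equal volumes of antioxidant-protected plasma from drug- and vehicle-treated mice in an assay that captures LDL's protein, apolipoprotein B (apoB), and detects oxidized phospholipids with the E06 antibody. Dilute samples equally into the linear range, because saturated capture reports only oxidation per particle. If the signal falls clearly less than LDL/VLDL cholesterol does, cholesterol overstates depletion in your model.

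This per-volume signal is the first thing to try as your depletion criterion. Dividing it by apoB gives oxidation per particle, which cannot by itself tell you the total.

## Target oxidation as well

To weaken serum inhibition of type III signaling, use 4APP in mice lacking the oxidase Nox2. Their LDL oxidation is reduced but not abolished. The drug further lowers their already weakened serum activity, although its effect on their total oxLDL isn't established. Compare drug with vehicle within each genotype, because Nox2 loss also impairs other host defenses. Adding back oxLDL, but not equimolar native LDL, restores inhibition and provides a specificity control.

## When cholesterol is enough

Whether the offset extends to longer dosing, other drugs, other mouse strains or hyperlipidemic mice isn't established, nor is its effect on other oxLDL functions. Cholesterol remains a suitable check when your question concerns lipoprotein levels regardless of oxidation. When it concerns oxLDL, do not count 4APP-treated wild types as depleted on cholesterol alone, and do not use their unchanged phenotype to rule oxLDL out.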